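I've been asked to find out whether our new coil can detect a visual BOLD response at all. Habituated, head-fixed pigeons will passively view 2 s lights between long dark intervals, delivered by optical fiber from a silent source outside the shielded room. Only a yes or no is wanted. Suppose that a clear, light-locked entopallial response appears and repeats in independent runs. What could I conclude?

Electrical pickup from the lamp is the natural suspicion, but its electronics sit outside the shield.

I do notice that the subjects have no incentive to stay awake. Idle, habituated pigeons doze, which probably lowers their averaged response. If I needed the alert amplitude, I'd withhold water overnight and give a sip with each light.

For dozing to mislead me, though, my conclusion would have to depend on the response's size or its absence. Mine depends only on its presence. These birds may sleep through many trials, but missing lights cannot manufacture a repeatable response to them.

I could conclude that the coil detects visual BOLD responses. I'll run the passive test as planned and, given that result, report a yes.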